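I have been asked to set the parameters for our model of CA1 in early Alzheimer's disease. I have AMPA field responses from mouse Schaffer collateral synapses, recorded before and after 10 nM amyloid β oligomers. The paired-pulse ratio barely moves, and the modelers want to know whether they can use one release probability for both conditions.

I can't fix that parameter yet, because a flat ratio under amyloid doesn't exclude altered release. Low doses can raise release, and higher ones can lower it. I'll base the value on FM1-43 unloading with oligomers versus vehicle, which bypasses postsynaptic receptors.

Receptors already desensitized at rest might hide an increase, although that idea is unreplicated. Labs even disagree on whether desensitization normally lowers the ratio, so I must check our slices. For support, I'll record both groups in 100 µM cyclothiazide to block desensitization, measuring its own effect against time-matched slices without it.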